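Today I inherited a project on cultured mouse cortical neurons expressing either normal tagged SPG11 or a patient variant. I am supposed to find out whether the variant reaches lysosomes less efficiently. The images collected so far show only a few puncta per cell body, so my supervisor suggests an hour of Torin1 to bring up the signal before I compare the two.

I must first ask where Torin1 leaves mTORC1. It keeps the inhibited kinase on lysosomes, possibly crowding out SPG11, while starvation lets it go. In HeLa cells, that hour of drug takes the complex below fed levels. I could erase the normal protein's signal and make both constructs look alike.

I cannot assume neurons match, so I will pilot vehicle, starvation and Torin1 with normal SPG11, staining mTOR and LAMP1 and counting puncta per cell. If starvation disperses mTOR and raises the count, I will compare the constructs under starvation.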